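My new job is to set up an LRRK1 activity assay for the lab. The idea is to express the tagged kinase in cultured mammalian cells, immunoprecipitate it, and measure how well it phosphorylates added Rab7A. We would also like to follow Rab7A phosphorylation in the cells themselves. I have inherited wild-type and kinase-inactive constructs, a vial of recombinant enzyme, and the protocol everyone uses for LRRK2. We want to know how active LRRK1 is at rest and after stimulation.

Copying the LRRK2 protocol would mean lysing in 1% Triton X-100, and that is the step I must change. It would give me a convincing LRRK1 band with little activity, which I could mistake for a quiet resting kinase. Either 0.3% CHAPS or 1% digitonin recovers similar amounts of more active enzyme. I will take CHAPS because it is cheaper.

I will lyse on ice in HEPES buffer with protease and phosphatase inhibitors, clarify, and bind for two hours in the cold. The beads get two washes with 500 mM NaCl, one with 150 mM NaCl and one in kinase buffer, all without Triton. After the reaction, my measure is (phospho-Rab7A / total Rab7A) / LRRK1 signal.

The size of the loss is not well established, so my pilot will put matched Triton and CHAPS preparations beside the recombinant enzyme, with the inactive construct as background. Overnight starvation followed by 160 nM PMA for 30 minutes should raise activity roughly sevenfold.

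For cellular phospho-Rab7A, I will lyse separate dishes in Triton, which releases about twice as much Rab7A. I must not compare raw bands between buffers.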